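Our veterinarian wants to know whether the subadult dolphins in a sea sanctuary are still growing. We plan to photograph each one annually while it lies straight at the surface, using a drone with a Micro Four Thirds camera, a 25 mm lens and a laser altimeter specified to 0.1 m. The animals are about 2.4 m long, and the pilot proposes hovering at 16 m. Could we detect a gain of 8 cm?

Every laser-scaled length is proportional to recorded height H, so a height error s gives length L an error of Ls/H. Subtracting two independent measurements makes that √2 × Ls/H.

Over water, tilt and bad returns can push s to roughly 0.35 m, outweighing pixel and posture errors. Growth is then uncertain by over 7 cm from 16 m, which hides your gain. Fly near 45 m instead, and expect about 3–4 cm with similar bias, making detection plausible with repeated hovers. Evidence for this s is thin, so check the scatter on a known-length float at both heights.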